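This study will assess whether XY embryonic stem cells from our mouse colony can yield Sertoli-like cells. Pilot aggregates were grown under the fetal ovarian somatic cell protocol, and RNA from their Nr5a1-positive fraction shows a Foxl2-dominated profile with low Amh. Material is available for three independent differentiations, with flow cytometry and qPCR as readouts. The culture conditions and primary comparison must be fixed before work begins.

The primary comparison will be 20 μM IWR1 versus vehicle, added on day 4. The unmodified protocol feminizes even XY cells, so it cannot reveal a line's Sertoli potential without WNT inhibition. Both arms will receive 20 ng/mL BMP4 and 2 ng/mL FGF9 in medium with 10% KnockOut Serum Replacement. BMP4 will remain despite its pro-ovarian embryonic role, because inhibiting WNT alone is sufficient. On day 8, we will compare the Nr5a1-high, Sox9-high, PDGFRα-negative fraction within each differentiation, and require higher Amh and lower Foxl2 in Nr5a1-positive cells as confirmation.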